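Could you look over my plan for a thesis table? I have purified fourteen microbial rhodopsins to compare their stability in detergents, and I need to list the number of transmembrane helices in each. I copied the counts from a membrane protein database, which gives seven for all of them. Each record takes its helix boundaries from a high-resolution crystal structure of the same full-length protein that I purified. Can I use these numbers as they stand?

The usual approach is to copy the database counts, and its flaw is that such counts are often predictions. Within one family, a predictor can make the same error in protein after protein, whatever its overall benchmark score. When counts come from software, you would therefore try several programs on well-characterized relatives and give experimental evidence the dominant vote.

Your counts, however, come from crystal structures of the very proteins you purified. No sequence-based predictor supplied them, so there is no prediction error to repeat. Go ahead and enter seven for all fourteen.

Put the structure accession beside each protein, cite the database release, and state in the caption that the helices were assigned from experimental structures. As you copy each accession, make the routine check that it belongs to the protein in that row. Running a panel of predictors would add nothing to this table.

If you later include a rhodopsin without a structure, try your chosen software on these fourteen first, since reports of predictor performance differ from lab to lab.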